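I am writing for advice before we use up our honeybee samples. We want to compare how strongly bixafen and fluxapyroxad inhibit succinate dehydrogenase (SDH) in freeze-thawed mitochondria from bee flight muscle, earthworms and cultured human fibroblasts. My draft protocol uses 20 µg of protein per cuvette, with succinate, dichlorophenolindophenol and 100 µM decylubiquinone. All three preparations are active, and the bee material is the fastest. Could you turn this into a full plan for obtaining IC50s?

The 100 µM decylubiquinone in your cuvettes competes for the very site these fungicides occupy. Under simple competition, IC50 = Ki × (1 + [Q]/Km), so both will appear weaker, possibly by a different factor in each species. Switch to succinate:cytochrome c reductase and let the membranes supply the quinone.

1. Prepare 20 mM phosphate, pH 7.6, containing 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Include neither quinone nor antimycin.

2. Replace the fixed 20 µg with amounts giving similar uninhibited SDH activity. Otherwise, your faster bee preparation will confound the comparison.

3. Preincubate with succinate and then fungicide, from nanomolar levels to several hundred micromolar if soluble. Keep DMSO identical throughout.

4. Add 50 µM oxidized cytochrome c and record the rise at 550 nm. Subtract the rate with 20 mM malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the vehicle rate and h the slope.

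5. Repeat all six titrations using 20 mM glycerol-3-phosphate in place of succinate. This bypasses SDH but retains endogenous quinone and complex III. A much higher IC50, typically more than tenfold, assigns the succinate effect to SDH.

6. Wherever that route is inhibited, assay glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter gives only an indicative IC50 because it needs added quinol. If either control IC50 nears the succinate value, report that both complexes may contribute. Watch particularly for this with bixafen in your bees.

7. The size of the quinone bias is not well established for SDH, so add 80 µM decylubiquinone to separate vehicle and partly inhibited cuvettes. Competition should lower percent inhibition.

Present the results as pathway IC50s under your conditions, since they establish neither binding constants nor toxicity to living bees. If you need Ki, or complex III proves defective or more sensitive, move to a defined quinone titration.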